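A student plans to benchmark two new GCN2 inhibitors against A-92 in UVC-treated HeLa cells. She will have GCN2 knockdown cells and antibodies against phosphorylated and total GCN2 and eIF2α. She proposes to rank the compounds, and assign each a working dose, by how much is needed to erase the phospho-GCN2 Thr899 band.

Question 1: How could her ranking mislead?

It could discard an effective compound. In UVC-treated U2OS cells, A-92 abolishes the phospho-eIF2α rise at a dose that leaves Thr899 largely unchanged, and about four times as much raises phospho-eIF2α without stress. The outcome is not uniform across labs, and her cells and compounds need their own check.

Question 2: What should she measure?

She should run vehicle and a twofold series of each compound, with and without UVC, and probe with all four antibodies. Using phosphorylated over total eIF2α, she subtracts the unstressed vehicle value from each irradiated value, then divides by the rise in irradiated vehicle. This gives the fraction of the response left. The knockdown shows how far GCN2 inhibition should lower it.

Question 3: Which readout should decide?

If both signals fall together for every compound, she can keep her Thr899 ranking. If Thr899 outlasts the eIF2α response for any, she should compare all three by eIF2α, first trying each at the lowest dose that reaches the knockdown level without raising the unstressed signal.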